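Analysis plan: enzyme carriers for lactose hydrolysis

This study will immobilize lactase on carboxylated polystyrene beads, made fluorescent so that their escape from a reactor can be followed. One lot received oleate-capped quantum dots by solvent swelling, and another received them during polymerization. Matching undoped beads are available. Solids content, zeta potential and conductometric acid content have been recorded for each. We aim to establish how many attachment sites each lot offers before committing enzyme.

The primary outcome will be nmol of cleavable amine reporter coupled per mg, measured directly on each fluorescent lot.

Neither acid content nor undoped capacity will substitute for it. Oleate-capped dots accumulate at the bead surface and probably block carboxyls there, while their ligands apparently contribute groups accessible only to protons. A lot can therefore titrate higher and couple less. For ordering materials, we will assume a third of undoped capacity after swelling and up to two-thirds after polymerization loading. These allowances have a narrow basis and may depend on dot dose, so our measurements will replace them.

All lots will be assayed together in triplicate. Portions of about 5 mg will receive excess EDC/sulfo-NHS in MES, pH 5, for one hour, followed by the pyridyl disulfide amine N-APPA overnight in phosphate, pH 8. Unbound reporter will be washed out, and bound reporter cleaved for 45 minutes in about 4 mM TCEP. Beads will be pelleted and washed twice. The combined supernatants will be read for 2-thiopyridone at 343 nm, which excludes optical interference from the particles.

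Capacity will equal 10⁶AV/(εlm), using blank-corrected absorbance A, combined volume V in mL, ε of 8,000 M⁻¹cm⁻¹, path length l in cm and bead mass m in mg. A value will be accepted only when additional reporter no longer raises it.

Controls will comprise reactions lacking EDC and beads exposed to swelling solvent alone. Dot location will be examined by electron microscopy where possible. Zeta potential will be supporting information only, because capacity can fall without any change in it.

We will report each lot's mean, standard deviation and ratio to its undoped match, and rank the lots by measured capacity. Because lactase is far larger than the reporter, these values will be upper bounds, and enzyme input will be chosen in a separate dose series.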